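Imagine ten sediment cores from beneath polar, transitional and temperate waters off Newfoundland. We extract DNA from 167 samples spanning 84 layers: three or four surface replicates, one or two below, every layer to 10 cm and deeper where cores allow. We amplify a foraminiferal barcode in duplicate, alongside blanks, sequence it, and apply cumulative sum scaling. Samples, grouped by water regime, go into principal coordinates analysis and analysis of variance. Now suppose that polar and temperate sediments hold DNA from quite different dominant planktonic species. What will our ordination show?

I first wonder whether unequal numbers of samples could manufacture a difference. Principal coordinates analysis works on distances between individual samples, and group labels play no part in positioning them. A heavily sampled regime can rotate the axes and accumulate more rare species, but it cannot make similar compositions fall into separate clusters. Imbalance matters more for the significance test, where layers also belong within cores, than for whether separation appears.

Next I consider what the processing does besides its intended job. Minerals retain DNA, extraction shears it and carries over inhibitors, and amplification favours short templates. These effects will make deeper, DNA-poor samples patchier, but would have to erase the dominant species to remove the contrast. Blanks should expose reagent contamination, while cumulative sum scaling adjusts for sequencing depth without making different species alike.

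The primers have a larger side effect, because general foraminiferal primers also amplify benthic species living in the mud. These may supply most reads, especially near the surface. They are distinguishable by sequence, though, and even a few percent of tens of thousands of reads leaves hundreds, enough to reveal a change of dominant species. I would use the reads assigned to planktonic taxa, so that seabed habitat does not shape the axes.

I therefore expect polar and temperate samples to form distinct groups, probably along the first axis, with transitional samples between them or overlapping one group. Replicates and deeper layers should generally stay with their own regime, with some scatter, reflecting a real difference in composition.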